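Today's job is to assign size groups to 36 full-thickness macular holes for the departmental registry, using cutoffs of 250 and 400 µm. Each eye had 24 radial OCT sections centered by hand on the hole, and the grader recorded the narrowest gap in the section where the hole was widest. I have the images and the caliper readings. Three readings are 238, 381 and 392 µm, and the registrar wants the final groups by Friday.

Macular holes are often oval, and their long axis can point in any direction. The minimum linear diameter is the waist of the hole in its widest meridian, so a reading taken only from horizontal lines tends to fall short, by roughly 50 µm on a standard raster. With data of that kind, I would suspect that all three of these holes belonged one group higher.

These eyes, however, had radial sections, and the grader chose the widest. The search over direction has already been done, so I can use the readings as they stand after my usual checks.

First, I will confirm that the sections pass through the center of each hole. Decentered scans can exaggerate ovality, so I will reject them. If an eye can be rescanned, a fixation target for the other eye will help to steady it.

Second, I will open the images in the 1:1 µm display and confirm the choice of meridian. The caliper should span the narrowest gap in that section, parallel to the pigment epithelium and clear of any operculum.

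Third, I will divide the gap in the perpendicular section by the recorded value. A ratio near one means a round hole. A lower ratio describes an oval one, but leaves its diameter unchanged.

Fourth, I will book masked repeat readings for a few weeks from now, plot the differences against the means, and take twice the standard deviation of the differences as our repeatability. About 25 µm would be reasonable for an expert. A borderline hole could cross a cutoff on rereading, but that scatter gives me no reason to push values upward.

Provided the images pass, 238 µm goes in as small, and 381 and 392 µm go in as medium. I will record the scan mode as radial and add nothing.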